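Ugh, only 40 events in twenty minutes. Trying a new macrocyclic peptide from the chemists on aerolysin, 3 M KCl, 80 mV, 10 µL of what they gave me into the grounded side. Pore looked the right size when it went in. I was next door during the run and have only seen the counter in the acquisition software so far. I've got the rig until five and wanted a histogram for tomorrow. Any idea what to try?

Look at the raw trace before changing anything. My first bet is that the pore spent much of the run blocked, and the counter can't tell that from poor capture. Check when those 40 events happened and whether the current is still at its starting level.

If they bunch early and the current then stays low, flip the voltage briefly. If that reopens the pore, or you see long or two-level blockades, dilute the peptide tenfold, repeating if needed, and reverse whenever it sticks. Also try stepping toward 160 mV to help it through. Microcystins, also macrocycles, linger in aerolysin and need only 25 to 50 nM in 4 M KCl, though yours may differ. If the current stays near zero and capacitance has fallen, the membrane has thickened, while an amplifier overload means it broke. Either needs repainting. If you see plenty of dips that weren't counted, reset the baseline, threshold and duration limits and reanalyse, as you may already have your histogram.

If the pore really was open and quiet, try two minutes at each polarity at 80, 120 and 150 mV, since this peptide's charge may favour the other direction. Meanwhile, ask the chemists for the concentration, solvent and net charge, because 10 µL could contain almost anything. Work up in steps, going as far as 1 to 10 µM in the chamber only if events keep clearing, mixing gently and keeping solvent to a few percent. If adding more doesn't help, it may be salting out, so try 1 M KCl. Also check that it went into the same side as the aerolysin.

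If you still have little by about three, switch to α-hemolysin if there is some around, since the ring may be too bulky for aerolysin. Keep the last hour for recording at one setting, with the trace in view and the raw data saving. A few hundred events will make a decent first histogram, and ten a minute gets you 600. Even your present rate gives 240 in two hours, enough to show as preliminary.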